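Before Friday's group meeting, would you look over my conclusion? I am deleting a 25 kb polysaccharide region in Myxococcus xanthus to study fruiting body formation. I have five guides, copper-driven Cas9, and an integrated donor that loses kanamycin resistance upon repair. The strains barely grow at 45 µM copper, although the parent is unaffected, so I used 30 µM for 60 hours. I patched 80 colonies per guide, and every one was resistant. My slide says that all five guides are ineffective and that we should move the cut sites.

That slide could condemn guides that work. Zero among 80 only places a frequency below about 3/80, or roughly 4%, and it does so only for the induction you used.

The induction is the larger issue. You chose 30 µM so that cells could keep growing while making Cas9, but they do not have to keep growing in copper to be edited. They can survive several times your arresting concentration for a generation and then recover on plates. Weaker guides probably need that higher Cas9 level, so I would retest the same strains this way.

1. Grow them at 30 °C for about 48 hours with selection and no added copper.
2. Wash and resuspend them in fresh medium without kanamycin, since repaired cells lose resistance.
3. Add copper to 225 µM for four hours. That is five times your arresting level and under the roughly 500 µM that the wild type tolerates.
4. For at least one guide, also run 150 and 300 µM pulses, an uninduced culture and your original treatment.
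5. Plate dilutions in soft agar lacking copper and kanamycin. Incubate for five to seven days, and count survivors.
6. Patch onto plates with and without kanamycin. You need about 3/p colonies for a 95% chance of finding a deletion of frequency p, so aim for 300 per guide to catch 1%.
7. Check sensitive colonies by PCR from beyond both homology arms, and sequence the junction. Keep the condition with the highest confirmed frequency that leaves enough colonies.

These settings have had little testing, and some guides may stay blank. A pulse also cannot fix poor repair, so examine the donor if all five fail again. For Friday, I would write, "No deletions were detected under mild induction, and a retest with brief, strong induction is next."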